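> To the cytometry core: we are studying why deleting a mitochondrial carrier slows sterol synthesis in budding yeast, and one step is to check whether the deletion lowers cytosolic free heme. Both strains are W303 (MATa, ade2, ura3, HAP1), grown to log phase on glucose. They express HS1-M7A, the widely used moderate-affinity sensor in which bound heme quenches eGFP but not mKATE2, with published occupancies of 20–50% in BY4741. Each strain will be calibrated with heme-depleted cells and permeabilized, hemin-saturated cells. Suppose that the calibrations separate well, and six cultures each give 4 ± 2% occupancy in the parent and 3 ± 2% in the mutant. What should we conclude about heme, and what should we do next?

My first impulse is to say that 4% and 3% are indistinguishable, so heme is unchanged. But the parent is only about two stated errors above an empty sensor. If the mutant lost half its free heme, occupancy would fall to about 2%, and I could not resolve that. The observed 3% fits both no change and a substantial drop.

Why is the parent so far below the published 20–50%? A dead sensor seems unlikely, because the calibrations separate well. That shows it responds to abundant heme, though, without showing that these cells sit in its useful range. The published range belongs to BY4741, which I know from yeast genetics carries a defective HAP1 allele. These strains have functional Hap1, which drives expression of respiratory and sterol hemoproteins and could plausibly leave less heme free. I cannot establish that mechanism here, but I have no reason to expect the same occupancy across backgrounds.

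The ade2 marker also differs. Such cells can accumulate fluorescent material when adenine runs short, and extra green signal would resemble unquenched sensor. Calibrating each strain may not cancel it, because depletion and permeabilization could change that background. Log-phase growth makes this less likely, but it remains a risk. Could slow sterol synthesis alter permeabilization in the mutant? Possibly, but that would not explain the low parent value, and modest errors in the saturated endpoint barely move a reading near zero.

So I am quite sure this experiment cannot say whether the deletion lowers heme, although it argues against a large increase. The likeliest explanation is that M7A binds too weakly for this background, and heme stays on the list of possible causes of the sterol defect.

I would repeat the comparison with the original, higher-affinity HS1 sensor, calibrated in each strain and grown with ample adenine. Since that sensor can be nearly saturated in some backgrounds, I would include a partially heme-depleted parent sample. Only if that sample shows a clear fall would I treat an unchanged mutant as evidence against lower cytosolic free heme.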